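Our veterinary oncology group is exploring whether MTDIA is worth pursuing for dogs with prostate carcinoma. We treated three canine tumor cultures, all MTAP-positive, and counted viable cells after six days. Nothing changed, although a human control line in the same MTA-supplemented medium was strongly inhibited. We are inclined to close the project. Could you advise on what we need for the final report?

Cells unaffected by MTAP inhibition at six days can show nanomolar sensitivity by twelve, however well a faster control responds. Before closing, run at least 12 days, titrating from about 1 nM with 0, 10 and 20 µM MTA. Renew medium and compounds every 48 hours, and count and expand every four days. Find the dose that halves passage-corrected counts relative to matching MTA-only controls. This timing comes from a few human lines, so continue if your canine IC50s are still falling. Report cultures as nonresponsive only if they stay flat throughout.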